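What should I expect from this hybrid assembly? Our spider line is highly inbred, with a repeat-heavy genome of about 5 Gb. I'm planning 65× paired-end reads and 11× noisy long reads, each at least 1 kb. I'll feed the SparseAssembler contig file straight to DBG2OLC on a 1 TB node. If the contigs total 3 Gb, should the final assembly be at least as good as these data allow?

Not necessarily. You're assuming that extra matching evidence can only help. That holds when each match points to one location. When a match points to hundreds, it introduces competing routes through the data, and a program may break its paths or abandon pieces.

DBG2OLC decides that long reads overlap by the contigs they share. Your file will probably include repeat families squashed into single, very deep contigs, along with shallow errors and scraps too small to be informative. You could get lower contiguity and less sequence than the reads can support. Nor is 3 Gb a guaranteed minimum, since the contigs act as anchors.

Extract each contig's length and depth, and plot them. The long ones should mark out a single-copy band. Read its centre from the plot, because trimming and k-mer counting put it below your nominal 65×. Keep contigs from half to 1.5 times that value and longer than about 300 bp.

Be prepared to lose most contigs and perhaps 40% of their bases. The evidence is too thin to promise a particular gain, so run the original file as a control, recomputing with `LD 0`. The smaller input can deliver both a higher N50 and a greater total length.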